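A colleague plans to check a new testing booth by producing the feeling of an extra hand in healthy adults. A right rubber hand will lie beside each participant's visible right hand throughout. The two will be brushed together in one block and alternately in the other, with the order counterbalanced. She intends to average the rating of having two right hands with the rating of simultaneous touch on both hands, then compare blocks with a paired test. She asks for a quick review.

Go ahead with the average and the paired test as planned. The combined score detects the illusion when synchronous brushing is compared with asynchronous brushing, which is the comparison she is making.

Averaging these items causes trouble when a matching rubber hand is compared with a wrong-sided one and both are brushed in time with the real hand. Ownership then falls while ratings of touch on both hands stay high, so the average dilutes the difference, and ownership has to be tested alone. In her booth, the same right rubber hand stays on the table for both blocks. Only the timing changes, so that concern gives her no reason to alter the score.

She should take the mean of the two ratings for each participant in each block, subtract the alternating score from the synchronous score, and test the differences against zero, reporting their mean and confidence interval. If the synchronous score is reliably higher, she can conclude that the booth produces the illusion and put it into use.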